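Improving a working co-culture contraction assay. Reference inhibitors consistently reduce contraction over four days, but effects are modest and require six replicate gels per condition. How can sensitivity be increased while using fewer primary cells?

I'd start with fewer cells per gel and a time course readout. Strongly contracting gels approach a plateau, which lets inhibited gels catch up by day 4, so reducing the drive can widen the effect while saving cells. Assuming these are floating collagen gels, I'd work in this order.

1. Image the same gels at release, around 4 and 8 hours, and then daily. Normalize each to its starting area and compare the area under the curve, or use the time when controls reach half their final contraction. Any existing intermediate images will let you check this today.

2. Try your current density, half and a quarter, holding the cell ratio constant. Run vehicle and one reference inhibitor in triplicate, for 18 gels altogether.

3. Reduce background contraction by lowering serum to 0.5 to 2%, if both cell types tolerate it. This can also increase free drug. Include the contractile cells alone to show how much contraction depends on co-culture.

4. Add inhibitors before release and refresh them every 48 hours. Half medium changes preserve some of the paracrine signal. If contraction takes a couple of days to begin, also compare a first dose at casting with one at 24 hours, since TGF-β receptor blockade may need the early start while a JAK inhibitor can work better delayed.

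5. Once conditions are settled, scale down to about 200 µL in 48-well plates or 60 to 100 µL in 96-well plates. Coating wells with 1% BSA helps small gels release cleanly.

Cast from one cold master mix, reverse pipette, remix often, and fill the outer wells with PBS. Choose conditions by the difference between vehicle and inhibitor divided by the pooled standard deviation, because a larger effect is little use if scatter grows with it. Improving that ratio about 1.4-fold roughly halves the replicates needed. Confirm on two or three donors, with a viability check, before dropping to triplicates.

If the window stays narrow, keep gels attached for two or three days, then release them and follow the first few hours, which better captures stored tension. Micropost tissues are worth the setup if cell supply remains limiting.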